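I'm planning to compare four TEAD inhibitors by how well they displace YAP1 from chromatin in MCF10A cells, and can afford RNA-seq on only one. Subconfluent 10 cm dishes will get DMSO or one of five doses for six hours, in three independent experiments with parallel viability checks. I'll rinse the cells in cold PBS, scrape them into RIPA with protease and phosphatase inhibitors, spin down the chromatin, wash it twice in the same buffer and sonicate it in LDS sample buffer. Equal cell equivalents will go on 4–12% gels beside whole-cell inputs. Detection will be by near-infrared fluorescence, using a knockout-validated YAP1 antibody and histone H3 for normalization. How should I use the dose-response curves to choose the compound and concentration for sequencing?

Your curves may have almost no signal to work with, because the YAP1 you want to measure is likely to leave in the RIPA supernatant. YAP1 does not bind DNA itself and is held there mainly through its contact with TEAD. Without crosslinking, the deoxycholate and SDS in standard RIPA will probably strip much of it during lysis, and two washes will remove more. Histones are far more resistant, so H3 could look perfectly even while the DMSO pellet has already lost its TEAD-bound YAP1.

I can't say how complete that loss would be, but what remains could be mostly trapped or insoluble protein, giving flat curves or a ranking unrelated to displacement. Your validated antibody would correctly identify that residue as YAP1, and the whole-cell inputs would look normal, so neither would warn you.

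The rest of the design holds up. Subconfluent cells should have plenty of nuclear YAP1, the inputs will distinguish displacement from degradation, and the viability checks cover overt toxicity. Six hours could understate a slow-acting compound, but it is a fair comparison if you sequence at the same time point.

The remedy has to distinguish YAP1 released by a drug from YAP1 released by handling. Could any native fractionation do that alone? Both end up in the first supernatant, even with mild detergent, so you need a sample in which binding was secured before extraction began.

Pilot the reversible crosslinker DSP on intact, rinsed cells, using 1 mM in PBS for 30 minutes at room temperature, followed by a Tris quench. Prepare the chromatin without reductant, and cleave the links by heating with DTT before loading. Process matching DMSO and top-dose dishes without DSP, because the extent of stripping may vary from one laboratory to another. Check that actin still washes out, as indiscriminate trapping would also flatten your curves.

If the pilot shows selective retention, crosslink the whole dose series and normalize YAP1/H3 to DMSO within each experiment. Sequence the compound with the greatest reproducible displacement at its lowest plateau dose, provided the cells remain viable and total YAP1 is unchanged.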